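Can an instrument tell what belongs to a structure from what lies against it? Nanoparticles in oil may sink onto a water surface that repels them, probably after dissolved water makes them clump. A probe of interfacial stiffness then registers the growing pile as though it were an adsorbed film.

In cells, membrane pits called caveolae often sit beside pits coated with clathrin. Even a super-resolution microscope can blur a protein on the clathrin rim into the adjacent caveola. The physics differs, but each measurement awards a structure its neighbour's material.

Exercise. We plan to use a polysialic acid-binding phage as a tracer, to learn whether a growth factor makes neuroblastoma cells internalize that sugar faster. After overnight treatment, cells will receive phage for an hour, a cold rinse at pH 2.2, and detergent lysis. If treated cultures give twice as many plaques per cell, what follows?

Solution. The readout merges two adjoining compartments, so the contents of one can be attributed to the other. Phage on the membrane is the sediment, or the protein on the neighbouring rim, and lysis supplies the blur. Internalization will be overstated, and a factor that only increased surface receptor could seem to accelerate it. The doubling would be inconclusive.

Acid can damage these cells yet leave phage bound, and protease inactivation is incomplete. Replace the rinse with three five-minute incubations at 37 °C in fresh medium containing 1 mg/mL soluble polysialic acid, which occupies the phage's binding sites. Remove the freed particles with five PBS washes. For both treated and control cultures, titer matched unlysed cells, verify that they give far fewer plaques than the lysates, and subtract before comparing.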